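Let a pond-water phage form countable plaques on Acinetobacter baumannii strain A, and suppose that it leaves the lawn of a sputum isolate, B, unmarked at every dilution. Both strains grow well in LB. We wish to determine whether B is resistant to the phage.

A plaque requires both replication and visible local killing, so its absence cannot exclude replication. Indeed, some A. baumannii phages multiply in broth on strains without plaquing on them.

To isolate replication, dilute away the input. Shake B with 10^4 plaque-forming units/ml for three days, transferring 1:100 daily. Two transfers leave at most 10^4 × (1/100)^2 = 1 unit/ml without offspring. A large excess, counted on A, therefore demonstrates replication, though not growth suppression.

Run phage-only, B-only and phage-plus-A controls to exclude carryover, resident phages and assay failure, then classify B from that count.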